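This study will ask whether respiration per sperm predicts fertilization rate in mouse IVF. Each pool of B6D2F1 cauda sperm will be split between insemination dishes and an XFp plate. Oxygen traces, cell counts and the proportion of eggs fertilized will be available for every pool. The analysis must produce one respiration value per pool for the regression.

The instrument reads only 2 µl, so whole-well counts are the wrong denominator for suspensions. We will load 8 × 10⁶ unattached sperm per 200 µl, which gives steady rates and full oxygen recovery between readings. Mean respiration over cycles three to six will be divided by (post-run sperm per µl × 2 µl). This assumes even dispersion, and unequal settling could distort the regression, so wells will be inspected before mixing to count. Once a pilot confirms recovery, stability and inhibition by rotenone and antimycin A, pool averages will enter the model.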